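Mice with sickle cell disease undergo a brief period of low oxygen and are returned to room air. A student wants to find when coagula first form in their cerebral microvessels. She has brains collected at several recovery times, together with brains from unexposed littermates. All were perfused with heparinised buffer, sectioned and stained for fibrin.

**What does her first positive time point date?**

It dates deposits that survive flushing. Earlier, drifting coagula would probably wash away, making onset look late.

**Would her controls expose that error?**

They would not, since perfused controls cannot show what perfusion removed.

**What should she add?**

She should image living, unheparinised mice and controls early, using fluorescent fibrinogen to count moving and fixed aggregates separately. Because washout remains unproven, she should then perfuse and stain those brains. Coagula visible only in life would reveal a stage her sections miss.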